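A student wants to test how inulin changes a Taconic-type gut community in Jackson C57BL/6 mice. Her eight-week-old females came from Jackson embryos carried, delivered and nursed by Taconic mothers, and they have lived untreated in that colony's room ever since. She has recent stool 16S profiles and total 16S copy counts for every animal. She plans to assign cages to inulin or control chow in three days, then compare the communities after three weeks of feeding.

**Question 1. When would starting a diet at three days' notice be risky, and is it risky here?**

It is risky when an established community has just been depleted with antibiotics and is being replaced. In Jackson recipients, Taconic faecal or caecal gavage takes roughly a week to give a donor-like community, while living with a donor takes roughly a day. A diet begun three days after gavage acts on an unfinished community. Gavage can also fail in one direction between colonies, so each direction needs a pilot, with no assurance that co-housing would help.

These mice, however, were born to and nursed by Taconic mothers. They acquired their bacteria from those mothers and their surroundings, and never had a Jackson community to displace. No replacement is under way, so her schedule is sound.

**Question 2. Does she need donor cage mates, an antibiotics-only group or proof of engraftment?**

She needs none of them. Donor cage mates speed up colonisation after depletion, and an antibiotics-only group shows what grows back unaided. Neither applies to untreated animals colonised from birth. After antibiotics, total copies can return to normal without any transfer, which makes them useless as proof of engraftment. Here she can use them in the ordinary way, to ask whether inulin changes bacterial load.

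**Question 3. How should she proceed?**

She should run a standard feeding experiment. First, she randomises cages to the two diets, with several cages per diet and litters balanced between them. Next, she collects baseline pellets and changes the food on the planned day. After three weeks she samples again, at the same time of day, and processes both groups together. Finally, she compares changes in composition and load between diets, treating the cage as the experimental unit and adjusting for multiple testing when she examines individual variants.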